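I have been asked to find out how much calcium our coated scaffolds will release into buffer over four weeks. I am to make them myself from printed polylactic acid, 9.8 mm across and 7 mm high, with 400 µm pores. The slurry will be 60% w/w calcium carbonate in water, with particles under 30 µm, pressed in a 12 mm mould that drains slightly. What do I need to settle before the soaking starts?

My release curves will depend on how much mineral I put in, so the coating comes first. I would instinctively creep up to the load at around 2 mm/min. But experience with this system is that 1–5 mm/min leaves it sparsely coated despite a correct peak force. I could then blame the material for a low calcium yield that I had caused at the press. Loading improves up to about 100 mm/min and no further, so I will use 140 mm/min.

I need a force that won't deform the scaffolds, which means compressing a spare and staying under its yield point. I will log pressure as force over bore area. In my mould, 1200 N would be about 10 MPa, provided the spare allows that much. A second spare will show whether the machine overshoots at speed, in which case I will first try bringing the stop trigger down.

Each scaffold gets weighed dry, covered with 1 mL of slurry and pressed directly to the target. I don't have to squeeze out all the water.

When I unmould, I will keep the packed powder in place to hold up the struts during heating. They need 45 minutes at 155 °C, just above the melting peak. I must set a timer, since a full hour takes the pores below 300 µm.

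Once they are cool, I will sonicate them in water for 30 minutes and dry them. That matters here because loose powder would contribute calcium too.

For each one I will calculate (final mass − starting mass) / final mass, expecting roughly 6–8%. I will also cut an extra one open to look for particles in the middle.

So I will make the whole set at 140 mm/min and report each scaffold's calcium release against its own mineral mass.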